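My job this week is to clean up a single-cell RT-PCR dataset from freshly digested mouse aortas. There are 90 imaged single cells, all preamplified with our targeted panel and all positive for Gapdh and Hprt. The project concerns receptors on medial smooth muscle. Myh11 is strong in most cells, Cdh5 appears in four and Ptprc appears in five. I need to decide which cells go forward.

Aorta makes me pause, because its endothelial cells can all carry faint Myh11. If I wanted those, excluding on presence could erase them, and I would compare levels against real muscle.

Here, though, I want the muscle itself, and its foreign markers turn up in only a handful of cells. There is no widespread background to allow for, so the usual filter is right. I'll keep Myh11-positive cells, drop any with detectable Cdh5 or Ptprc, and note the losses. After checking that the remainder generally express Lgr6 and Mrgprf, I'll pass them on.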